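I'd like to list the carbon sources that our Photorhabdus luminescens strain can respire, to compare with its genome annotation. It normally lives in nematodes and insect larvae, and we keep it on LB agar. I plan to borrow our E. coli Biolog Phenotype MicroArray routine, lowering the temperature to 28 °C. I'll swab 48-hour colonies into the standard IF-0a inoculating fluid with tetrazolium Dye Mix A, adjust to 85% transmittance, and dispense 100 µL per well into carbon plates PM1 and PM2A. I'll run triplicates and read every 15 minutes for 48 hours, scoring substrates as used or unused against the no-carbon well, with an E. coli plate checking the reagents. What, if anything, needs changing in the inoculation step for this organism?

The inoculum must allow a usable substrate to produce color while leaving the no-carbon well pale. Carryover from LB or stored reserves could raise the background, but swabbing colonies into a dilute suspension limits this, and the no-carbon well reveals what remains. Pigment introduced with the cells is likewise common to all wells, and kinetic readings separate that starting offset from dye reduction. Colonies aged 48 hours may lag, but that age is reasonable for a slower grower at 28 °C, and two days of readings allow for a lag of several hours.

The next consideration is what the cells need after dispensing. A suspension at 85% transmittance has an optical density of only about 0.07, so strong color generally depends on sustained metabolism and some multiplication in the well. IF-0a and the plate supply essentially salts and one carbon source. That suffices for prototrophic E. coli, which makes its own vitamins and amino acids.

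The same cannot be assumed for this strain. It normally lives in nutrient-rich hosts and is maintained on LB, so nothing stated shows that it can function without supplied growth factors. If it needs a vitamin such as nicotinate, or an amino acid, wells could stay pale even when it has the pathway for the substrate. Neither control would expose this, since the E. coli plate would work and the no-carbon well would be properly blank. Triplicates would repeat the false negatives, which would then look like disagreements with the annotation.

Nutrient shortage is only one way for the medium to fail, however. The other question is whether the base fluid inhibits this organism. That would escape the same controls, and a supplement titration conducted entirely in IF-0a could mistake it for a demanding nutritional requirement. Only changing the base separates the two.

The stated facts cannot establish that inhibition occurs. Experimental evidence in this genus, though limited, indicates that IF-0a does depress growth and respiration, through an unidentified mechanism. The strains examined also made no use of inorganic nitrogen, so a replacement should supply an organic source.

The inoculating fluid should therefore be changed to 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8, with 0.05% w/v Casamino Acids and 1× Dye Mix A. The no-carbon well receives the same mixture, so that respiration of the amino acids is counted as background. One preliminary comparison will show whether the reported effect applies to this strain. Give matched suspensions in the new base and in IF-0a the same dye, Casamino Acids and mannose, alongside mannose-free blanks, and look for slower or fainter color in IF-0a.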